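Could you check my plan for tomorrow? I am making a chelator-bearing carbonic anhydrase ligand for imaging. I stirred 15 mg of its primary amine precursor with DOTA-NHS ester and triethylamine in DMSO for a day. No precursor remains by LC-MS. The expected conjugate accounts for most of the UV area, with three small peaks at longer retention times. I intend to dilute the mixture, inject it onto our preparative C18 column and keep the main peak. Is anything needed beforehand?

Your activating group is NHS, and that settles the question. With DOTA-p-nitrophenyl ester, later peaks can be the desired conjugate bearing up to three additional nitrophenyl groups, which you would remove by stirring at 70 °C for roughly 3 hours before chromatography. Nothing in your flask can supply those groups, so your small peaks cannot be those adducts, and there is no reason to add that heating step. Dilute and inject as planned, confirm the main fractions by mass, and freeze-dry the ones that meet your purity requirement.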